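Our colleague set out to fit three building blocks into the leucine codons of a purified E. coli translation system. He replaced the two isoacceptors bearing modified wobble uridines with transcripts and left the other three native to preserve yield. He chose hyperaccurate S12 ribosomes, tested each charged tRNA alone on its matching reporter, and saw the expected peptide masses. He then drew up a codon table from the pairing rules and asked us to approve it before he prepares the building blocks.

The table should wait, because testing a tRNA alone shows only that it can read a codon. In a mixture, the codon goes to whichever tRNA competes best. His three native tRNAs probably interact better with EF-Tu and the ribosome because of their modifications, and they can invade the transcripts' codons even through a mismatch. His set may behave much like a fully native one.

The S12 ribosomes offer partial protection. At the third position, with the anticodon base written first, they reject G:A and reduce 2'-O-methyl-C:A reading, but they still accept C:A. His A-ending codons are therefore exposed.

The main correction is to use transcripts for all five isoacceptors. He should keep the ribosomes, since transcripts can also take each other's codons on ordinary ones. He should then proceed as follows.

1. Charge each transcript in its own tube with a distinct leucine isotopologue.
2. Pool them, derivatize a sample, digest it with nuclease P1, and confirm by mass spectrometry that the charged species are equally abundant.
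3. Translate six reporters, one per codon, for 30 minutes at 37 °C with about 5 µM of each tRNA. Leave out free leucine and its synthetase so that the labels cannot be replaced.
4. Remove natural isotope overlap between peptides within four daltons. Calculate each share as that tRNA's corrected intensity over the sum for all five.
5. Rebuild the table around the dominant readers, and check the product mass from a template combining the chosen codons.
6. Check fidelity again with the real building blocks, beginning near 10–15 µM per tRNA and moving any that loses its codon toward 30 µM. Yield may be only about a quarter of normal.

Little is known about other hybrids or ratios. If he wants to retain a native tRNA, that exact mixture needs the same competition test.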